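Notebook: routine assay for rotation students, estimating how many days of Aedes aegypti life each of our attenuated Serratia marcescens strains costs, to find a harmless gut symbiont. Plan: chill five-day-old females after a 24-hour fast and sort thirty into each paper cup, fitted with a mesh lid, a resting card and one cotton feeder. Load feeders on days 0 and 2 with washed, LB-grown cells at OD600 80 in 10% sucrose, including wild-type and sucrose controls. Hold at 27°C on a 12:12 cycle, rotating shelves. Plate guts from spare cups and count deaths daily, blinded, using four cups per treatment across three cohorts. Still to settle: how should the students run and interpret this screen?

A female in one of these cups wakes from chilling already hungry, and her only source of sugar or water is one piece of cotton. That cotton carries bacteria at OD600 80, roughly tens of billions of cells per millilitre. I need to know whether she will drink from it, and what it will offer her tomorrow.

Serratia can use sucrose, and at this density and 27°C the cells could quickly begin turning the meal into an oxygen-poor slurry of fermentation products. Washing removes spent LB but does not stop that metabolism. Meanwhile, the cotton dries, and nothing is scheduled after day 2. If she finds the feeder repellent, depleted or crusted, she could die of hunger or thirst within a few days, and the students would score that as virulence.

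Would the controls expose this? The sucrose group has a clean meal, so its survival would only reinforce the mistake. Attenuated strains may differ in metabolism or palatability, so even the ranking could reflect food quality. Gut plating shows that sampled survivors carry bacteria, but cannot show that the dead ever fed.

I am less concerned about brief chilling, which is usually tolerated and shared by all groups, or shelf position, which is rotated. The fast usefully encourages feeding, provided good food follows.

I would run the screen with two changes. First, replace the standing bacterial feeders with one exposure lasting a few hours, followed by clean 10% sucrose renewed daily in every cup. Second, add food dye to that exposure meal, including the controls, and follow only visibly fed females, recording the proportion. Students can then report mean days lost against sucrose controls over a fixed follow-up, treating a strain as provisionally harmless only if it also persists in the gut. I am fairly sure the original design risks confusing deprivation with infection, though I cannot say by how much.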